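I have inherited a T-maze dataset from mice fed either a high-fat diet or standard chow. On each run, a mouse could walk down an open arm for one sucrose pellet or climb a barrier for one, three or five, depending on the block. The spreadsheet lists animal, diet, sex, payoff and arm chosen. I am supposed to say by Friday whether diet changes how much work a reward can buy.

Records like these can come from two kinds of animal: those that weigh the payoff and those that climb on every run. If constant climbers form a fraction p and the others climb at rate f, I observe p + (1 − p)f, and the reward slope shrinks by the factor 1 − p. A diet group with more constant climbers could therefore look industrious at one pellet while its other members' reluctance at five goes unseen. I can't trust bell-shaped random effects to sort that out.

Human patients can show about triple the control rate of such responding, though reports conflict. For mice, I'll have to look.

I will graph each animal by payoff, count constant climbers and constant walkers separately, and compare diets by Fisher's exact test. Next comes a mixed logistic regression with diet, payoff, their interaction, sex, and mouse intercepts and slopes. The primary fit uses all mice, and the second omits those flagged. I'll show diet contrasts with intervals from each, per payoff and for five minus one.

Since that omission depends on the outcome, any disagreement gets reported as two results: how often mice choose rigidly, and how the remaining mice differ.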